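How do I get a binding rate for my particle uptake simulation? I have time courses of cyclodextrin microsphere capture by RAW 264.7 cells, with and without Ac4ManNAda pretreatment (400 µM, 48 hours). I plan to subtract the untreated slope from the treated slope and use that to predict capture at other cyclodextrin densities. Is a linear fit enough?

Your rate would credit cyclodextrin with capture caused by macrophage activation, distorting every density prediction. This labeling by itself increases CD11b and brings F-actin and CD86 near lipopolysaccharide-stimulated levels, without inducing nitric oxide. Give one labeled batch cyclodextrin, plain and amantadine-preblocked cyclodextrin spheres. Fit the early linear portions and use the cyclodextrin slope minus the plain slope, which blocking should largely remove. Model labeled minus unlabeled capture of plain spheres as a separate activation term. Also pretreat cells with amantadine alone or ManNAc alone. Expect the free tag to reproduce some activation and the sugar none.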